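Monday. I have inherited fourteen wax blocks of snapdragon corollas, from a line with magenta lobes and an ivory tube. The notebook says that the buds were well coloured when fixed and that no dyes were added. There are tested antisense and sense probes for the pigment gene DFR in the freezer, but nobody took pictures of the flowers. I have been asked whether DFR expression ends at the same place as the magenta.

Ordinarily I would grow more plants, photograph fresh petals and match the hybridized sections to those pictures. That would take months and leave me fitting shrunken slices to curved surfaces. It also assumes that these blocks have lost their colour. Anthocyanin is soluble, but in snapdragon the pattern can last through embedding and disappear only with dewaxing and the in situ washes. I could be about to wash away my best reference.

So nothing gets dewaxed until I have photographed it.

I will cut one block lengthwise through the tube and lobe, mount and dry a section, and view it unstained in brightfield. I want magenta in the lobe epidermis, a clear tube and the same pattern in adjacent sections.

If that holds, I will take an overview and boundary close-ups of every section destined for a probe, locking exposure and white balance. Each frame needs veins or recognisable cells, and I will log slide position and orientation. I must open the files and check them then, since there will be no second chance.

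Next I can dewax, hybridize, develop and return to the same fields. The sense slides will tell me whether leftover pigment is passing for signal. I will overlay each pair using anatomy alone, because lining up the two edges would force the answer. After marking the edges separately, I will count epidermal cells between them in several flowers. Spare landmarks will give me the alignment error, and anything smaller stays unresolved. Magenta cells without transcript may simply have stopped expressing DFR earlier.

Retention is only a qualitative observation, so I need a fresh-tissue comparison before claiming accuracy of a few cells. If the trial colour is missing or smeared, I will collect new petals, photograph them with landmarks and embed them, again without eosin.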